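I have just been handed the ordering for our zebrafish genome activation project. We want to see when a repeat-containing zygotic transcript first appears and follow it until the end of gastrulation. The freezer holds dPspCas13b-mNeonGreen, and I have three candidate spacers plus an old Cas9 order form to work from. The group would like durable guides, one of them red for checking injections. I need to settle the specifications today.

Before copying that form, I should sketch the guide. For PspCas13b, the spacer comes first and the direct repeat finishes the molecule. The form's protection at both ends would therefore alter the piece the protein recognizes. Worse, putting my red label at the 3′ end could erase the spots altogether.

So everything goes at 5′. Each guide gets 2′-O-methyl phosphorothioate on its first three spacer nucleotides, and the red one also gets 5′ Cy3. Either change should help contrast. I will write "repeat unmodified, 3′-OH, HPLC purified" on every line.

Would protective chemistry alone hurt the repeat? I don't know, because the thin evidence concerns Cy3. I could test an extra guide, but I don't need that protection for this time window.

I'll begin with 5.6 µM protein and 8.4 µM guide, premixed, at about 1 nL per one-cell embryo, with plain and non-targeting guides for comparison. Red only tells me the injection worked. Success means green nuclear puncta, distinct from nucleoli, that single-molecule FISH confirms.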